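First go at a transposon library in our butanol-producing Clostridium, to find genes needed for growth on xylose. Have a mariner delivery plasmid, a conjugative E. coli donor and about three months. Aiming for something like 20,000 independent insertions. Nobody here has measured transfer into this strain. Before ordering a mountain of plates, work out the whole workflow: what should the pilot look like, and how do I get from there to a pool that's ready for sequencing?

Spend three weeks measuring yield first. Confirm xylose growth and antibiotic sensitivity, then mate washed donor with exponential recipient at 1:1 and 5:1, anaerobically, for 8 and 24 hours. Counterselect the donor, include recipient-only controls, and count transconjugants. If transfer is poor, try protective methylation in the donor or electroporation. Briefly stressing the recipient might also help, but responses differ between species, so compare total transconjugants after heat shock, ethanol (try 12% for 15 minutes, washed out before mating) and no treatment.

Trigger transposition and plasmid loss as your vector requires, then map about 20 insertions to check independence and backbone loss.

By week seven, scale up using that yield, collecting about 40,000 colonies on glucose from many independent matings (roughly 20 to 40 large plates). Scrape before sporulation, pool and freeze aliquots, avoiding serial passage.

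Sequence transposon junctions from one aliquot to confirm diversity, then compare triplicate xylose and glucose cultures after six to eight generations, each started with ten million cells.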